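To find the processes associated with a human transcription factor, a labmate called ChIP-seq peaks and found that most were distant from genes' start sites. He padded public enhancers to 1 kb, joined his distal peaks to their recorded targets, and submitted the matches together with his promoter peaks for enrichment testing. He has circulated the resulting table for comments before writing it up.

The join silently removed every distal peak without a recorded target. Those records are very incomplete, so real signal was lost, along with the advantage over ordinary nearest-gene annotation. He should keep the recorded links, which can reach past neighboring genes, and assign every unmatched peak to the gene with the nearest start site. Peaks within 5 kb of a start site also go to the nearest gene. He should undo the padding, which tends to worsen results, and then retest with a correction for each gene's assigned sequence length.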